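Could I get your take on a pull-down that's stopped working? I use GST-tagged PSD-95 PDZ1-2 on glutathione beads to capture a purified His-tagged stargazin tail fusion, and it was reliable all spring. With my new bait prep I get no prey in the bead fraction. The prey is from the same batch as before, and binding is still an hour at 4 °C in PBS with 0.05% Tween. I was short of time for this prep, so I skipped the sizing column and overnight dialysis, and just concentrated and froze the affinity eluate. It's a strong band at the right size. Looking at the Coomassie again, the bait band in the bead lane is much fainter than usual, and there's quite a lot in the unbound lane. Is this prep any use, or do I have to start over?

The prep is very likely fine. Skipping both steps left the elution glutathione in it, which competes with the beads and keeps your bait in the unbound fraction.

- Desalt an aliquot into PBS with 1 mM DTT, using two spin columns in succession, or dialyse overnight with two changes of at least 200 volumes. Concentrating alone doesn't lower the glutathione concentration.
- Load fresh beads for 30 to 60 minutes, wash, and check that the bait band is back to normal before adding prey. Include old bait if you have any.

If it still binds poorly, it may have aggregated during concentration or freezing. Spin it hard, run the sizing column and keep the usual peak. I'd only start over if most of it pellets or elutes in the void.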